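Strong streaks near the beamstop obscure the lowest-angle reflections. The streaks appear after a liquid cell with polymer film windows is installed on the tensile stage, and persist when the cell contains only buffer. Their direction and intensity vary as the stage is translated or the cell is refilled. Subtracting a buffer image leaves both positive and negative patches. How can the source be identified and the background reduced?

The most likely source is the window film, where wrinkles, creases or scratches reflect and scatter the beam. Translating or refilling changes the film's position and shape, so the streaks in the buffer image no longer match those in the sample image and cannot be subtracted.

To confirm this, take short exposures with no cell, the dry cell and the filled cell, scanning across the aperture and recording transmission. Then rotate or replace one window at a time. These are the causes to consider, in order:

- Window defects give streaks that follow the film and are often present when dry. Fit fresh film, evenly tensioned over a small aperture and square to the beam. Polyimide 12 to 25 micrometres thick is a reasonable start.
- Bubbles or a meniscus give streaks only after filling, usually with a jump in transmission. Degas the buffer, bring it to the cell temperature, fill slowly from below and keep the level well above the beam.
- Frame or gasket edges give streaks perpendicular to the edge, which strengthen as the beam approaches it. Recentre the cell and adjust the guard slits to trim the beam halo.

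Vent the cell and use the same fill volume each time so that the windows bulge reproducibly. Map the clean area before testing, and check it over the full stage travel. Ideally, collect the background through the same window spot without refilling, moving only the specimen aside, and normalise both images by transmitted intensity.

If streaks persist, try thin mica or silicon nitride windows, which stay flatter but are fragile. For existing data, mask the streaks in both images before integration, since no scale factor will remove both positive and negative patches. If the lowest reflections remain hidden, obtain the spacing from higher orders fitted with a local background.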